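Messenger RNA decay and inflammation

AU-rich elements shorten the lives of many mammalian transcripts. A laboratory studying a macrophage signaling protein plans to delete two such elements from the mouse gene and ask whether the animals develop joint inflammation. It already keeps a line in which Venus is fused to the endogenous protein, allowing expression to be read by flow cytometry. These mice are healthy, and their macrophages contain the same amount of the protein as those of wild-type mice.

The deletions should be introduced into both wild-type and Venus embryos, since breeding cannot practically uncouple an edit from an adjacent tag. Relying on Venus mice alone invites a false negative. A fusion that signals somewhat poorly may sustain health and accumulate normally, yet cause no disease at levels where the native protein would.

Remove the elements precisely, separately and together, and keep both parental lines. Obtain the expression change from Venus macrophages by subtracting autofluorescence and dividing the mutant signal by the parental signal, with age and cell state matched. Establish by RT-qPCR that the transcript responds similarly without Venus.

Then grade joint inflammation in every line, letting the untagged mice determine the conclusion. Comparable derepression with milder disease in Venus mice suggests a weakened fusion, which can be checked by measuring a direct signaling target in both parents.

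Evidence for this effect is limited, and a given tag may be harmless. Check with an allele of moderate strength, because massive overexpression can make both backgrounds equally ill even when their proteins differ in activity.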